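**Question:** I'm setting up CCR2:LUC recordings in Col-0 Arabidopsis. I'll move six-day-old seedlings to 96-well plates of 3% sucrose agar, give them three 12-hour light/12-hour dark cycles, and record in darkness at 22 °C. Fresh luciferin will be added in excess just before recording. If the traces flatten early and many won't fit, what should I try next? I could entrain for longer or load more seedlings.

**Best answer:** Running out of substrate is the usual suspect, but fresh luciferin in excess makes that unlikely. I'd look at the stretch between setting up and measuring. Whatever state living things acquire then goes with them into the assay. Microbiologists meet this when a mutant that cannot make a vitamin-like cofactor still multiplies for hours in a new environment, probably using stores from its last medium.

That history flatters the bacteria, whereas your three days in the wells work against the seedlings. You could end up rejecting a good reporter line.

Although extra cycles sound as if they should improve synchrony, in these plates they progressively damp the rhythm and make periods more variable. After three, expect about a quarter of the seedlings to fail fitting, and peaks to run nearly three hours late. Nobody knows why, and confinement hasn't been cleanly separated from age.

So shorten the protocol. Do all the entrainment on growth plates, transfer at about six days old late in the light period, and start at that dusk, for every group. To judge the change, fit the same window of at least three cycles and report the percentage of failures. Give those seedlings a relative amplitude error of 1, or the average will omit your worst rhythms.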